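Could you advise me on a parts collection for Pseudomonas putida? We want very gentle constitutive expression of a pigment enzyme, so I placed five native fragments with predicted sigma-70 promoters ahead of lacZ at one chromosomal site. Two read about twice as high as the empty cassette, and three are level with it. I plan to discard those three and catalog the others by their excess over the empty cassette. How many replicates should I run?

Put the effort into new controls first, and keep all five. An insert can push background below the empty cassette's level, for instance by changing transcript stability. Your three apparent blanks could therefore contain just the gentle promoters you want, and replication would never reveal them.

1. Identify each fragment's candidate −10 boxes on both strands, ideally by primer extension.
2. Give each fragment its own disabled twin, with the −7 thymine changed to adenine and everything else preserved. Where several promoters point at lacZ, mutate them singly and together, and use the combined mutant as the twin.
3. Measure originals, mutants and empty cassette side by side in one host and medium.
4. Catalog each part as its mean minus its twin's mean. With independent cultures, the standard error is √(SE₁² + SE₂²).
5. Accept parts whose expression consistently falls on mutation, and seek a matching transcript in vitro.

Do not share twins between fragments, because the background can shift either way. List any part still lacking this control as unresolved.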